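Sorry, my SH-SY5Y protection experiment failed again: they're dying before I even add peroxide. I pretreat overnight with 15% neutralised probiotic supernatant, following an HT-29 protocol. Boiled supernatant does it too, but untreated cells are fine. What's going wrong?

Most likely 15% is simply too much broth for your SH-SY5Y. Tolerance of MRS, if that's what you use, can differ widely between lines, so an HT-29 dose may not transfer. Toxicity after boiling and neutralising points to the broth itself, followed by lactate, acetate or the salt added during neutralisation.

Run one overnight plate without peroxide, comparing supernatant and pH-matched uninoculated broth in twofold steps from 4% to about 0.06%, since the limit could be below 1%. Include 15% as a reference. Keep serum constant and cells around 70% confluent. If both kill equally, blame the broth. If supernatant is worse, suspect metabolites or salt, and check osmolality.

Repeat the protection experiment with matched broth at the highest dose where both leave 90% of untreated viability, washing them off before adding peroxide so direct scavenging doesn't mimic protection. If no useful dose is tolerated, pretreat for 2 to 4 hours, or condition antibiotic-free DMEM with washed bacteria and filter that.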